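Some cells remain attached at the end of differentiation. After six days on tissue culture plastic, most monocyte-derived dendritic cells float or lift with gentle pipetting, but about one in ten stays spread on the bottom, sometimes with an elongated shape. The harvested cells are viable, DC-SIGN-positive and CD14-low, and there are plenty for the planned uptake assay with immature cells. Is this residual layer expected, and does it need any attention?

Yes, this is expected, and it needs no attention. Monocyte-derived DC cultures on tissue culture plastic commonly leave a minority of spread or elongated cells, usually more adherent DCs or macrophage-like cells. One in ten is unremarkable, and a viable, DC-SIGN-positive, CD14-low harvest is just what you want.

Collect the floating and loosely attached cells, rinse once gently with medium or PBS, and leave the rest behind. Scraping would only add damaged cells and possibly strongly phagocytic ones that could skew uptake. Harvest the same way for every donor and run the assay that day, since rough handling and replating can start maturation and reduce uptake. Include a matched sample on ice to distinguish surface binding from internalization, and go ahead as planned.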